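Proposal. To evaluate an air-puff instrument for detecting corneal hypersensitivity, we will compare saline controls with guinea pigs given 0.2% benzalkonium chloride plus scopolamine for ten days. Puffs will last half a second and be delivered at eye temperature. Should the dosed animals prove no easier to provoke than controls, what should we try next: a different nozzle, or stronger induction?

Review. Both fallbacks assume that the reference animals already have the trait, or are heading straight toward it. When a response develops in opposing phases, an early failure may reflect only the date, and a harsher insult may just add damage.

At ten days your supposed positives will barely respond to touch, probably because their corneas are acutely injured. You could reject a sound instrument or worsen their ulcers.

Try time first. On this regimen, numbness around day 10 gives way to hypersensitivity by day 21 with no change of dose. Continue both agents, under veterinary monitoring with humane endpoints. On day 21, confirm that ulcers and edema have largely resolved and that filament sensitivity exceeds that of controls. Then evaluate the instrument, maintaining induction until testing ends.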